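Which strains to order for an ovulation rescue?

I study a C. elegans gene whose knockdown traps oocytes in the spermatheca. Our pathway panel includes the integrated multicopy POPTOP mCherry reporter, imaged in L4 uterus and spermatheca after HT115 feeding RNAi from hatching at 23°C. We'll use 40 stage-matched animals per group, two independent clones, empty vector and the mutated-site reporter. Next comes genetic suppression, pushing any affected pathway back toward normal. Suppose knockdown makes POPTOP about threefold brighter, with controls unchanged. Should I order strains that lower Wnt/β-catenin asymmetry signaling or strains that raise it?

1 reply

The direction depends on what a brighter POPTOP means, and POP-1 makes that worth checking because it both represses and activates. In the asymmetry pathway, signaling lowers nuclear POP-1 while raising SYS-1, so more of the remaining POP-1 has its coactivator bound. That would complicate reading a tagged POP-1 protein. It could complicate POPTOP too, since choosing strains from brightness requires that weaker signaling never brighten the array. Is that true in the L4 gonad? Principles can't answer this, and what is known comes from a small amount of experimental data: loss of LIT-1, which promotes signaling by exporting POP-1, can raise it about as much as you propose. Results are mixed between labs, so treat that as a risk to check in your own knockdown.

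Don't commit to either set of strains yet. Look at GFP::POP-1 in the same tissue and count seam cells after maternal RNAi. More nuclear POP-1 and fewer seam cells would argue for raising signaling despite the bright reporter, while the opposite pattern would argue for lowering it.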